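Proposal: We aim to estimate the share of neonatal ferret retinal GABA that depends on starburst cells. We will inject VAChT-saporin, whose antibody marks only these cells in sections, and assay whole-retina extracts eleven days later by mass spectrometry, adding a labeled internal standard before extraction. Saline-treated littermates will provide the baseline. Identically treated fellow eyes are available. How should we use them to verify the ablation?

Review: Variable extraction recovery is the natural concern, and the internal standard answers it. I am more troubled by assigning a whole-tissue difference to one population on the strength of antibody labeling. Toxins can kill cells that their carriers never visibly stain, and an extract retains no record of which cells went missing.

Here, horizontal cells can be lost as extensively as starburst cells, although the mechanism is unexplained. Any GABA lost with them would be credited to starburst cells, inflating your estimate. Healthy-looking photoreceptors would offer no protection against that error.

Use the fellow eyes for a census across the retinal depth. Cut vertical sections on the assay day and stain with ChAT, calretinin and Brn3a. Count starburst, horizontal and ganglion cells separately at equivalent eccentricities, treating each animal as one replicate. If horizontal cells are substantially reduced, and calbindin agrees, report the GABA change as the effect of a mixed lesion, without converting it to a starburst share.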